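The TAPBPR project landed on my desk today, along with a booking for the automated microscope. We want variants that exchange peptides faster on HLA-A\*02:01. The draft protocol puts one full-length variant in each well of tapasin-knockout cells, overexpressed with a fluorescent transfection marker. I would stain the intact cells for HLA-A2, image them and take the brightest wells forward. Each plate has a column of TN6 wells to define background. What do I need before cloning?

I should build the array with the TAPBPR luminal domain on an HLA-G transmembrane anchor. With its own anchor and tail, TAPBPR stays largely in the ER and Golgi, where it probably chaperones partly folded MHC-I quite permissively. Even TN6 rescues in that format, despite losing binding to folded molecules. My background wells could be about as bright as wild type, and using a microscope does nothing to change that. The chimera reaches the surface, and its rescue depends on the interface that editing needs.

My pilot plate will hold empty vector, plus wild type and TN6 with each anchor. Using surface intensity in transfected cells, I'll compute (mutant − vector)/(wild type − vector) within each format. Native TN6 should score high and chimeric TN6 around zero. The evidence for this contrast is limited to overexpression in one line, so I need to see it in ours. If chimeric TN6 stays bright, I can't read brightness as editing.

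I'll also stain for total and surface TAPBPR, then confirm hits by following fluorescent peptide loading with purified ectodomains.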